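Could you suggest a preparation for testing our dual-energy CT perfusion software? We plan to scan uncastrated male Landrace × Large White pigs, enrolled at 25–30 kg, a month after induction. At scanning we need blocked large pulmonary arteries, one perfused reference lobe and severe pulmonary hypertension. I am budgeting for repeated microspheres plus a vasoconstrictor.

Microspheres lodge downstream of the arteries you want blocked. Use long silk suture alone, which in these pigs leaves large arteries plugged and mean pulmonary pressure near 50 mmHg four weeks after induction ends.

Flush in 15 cm strands of size 0 singly, about 15–30 per session, treating left, right, then left at weekly intervals. Stop once mean pulmonary pressure passes 40, 45 and 50 mmHg respectively, or earlier for falling cardiac output, mean systemic pressure under 60 mmHg or complete occlusion. Budget for losing about a quarter, and spare the right cranial lobe as your perfused reference.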